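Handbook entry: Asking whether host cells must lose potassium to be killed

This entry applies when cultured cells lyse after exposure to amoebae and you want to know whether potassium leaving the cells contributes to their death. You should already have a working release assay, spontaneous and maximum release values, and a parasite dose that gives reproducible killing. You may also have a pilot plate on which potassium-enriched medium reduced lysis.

Reduced lysis in enriched medium can reflect both a smaller outward potassium gradient and other effects of adding salt. Those other effects can be large: 50 mM NaCl or choline chloride may stop most amoebic killing. One high dose can therefore make selective protection appear nonspecific.

1. Prepare KCl, NaCl and choline chloride at 0, 1.56, 3.13, 6.25, 12.5, 25 and 50 mM added. Titrating the controls matters most, because potency differences disappear near saturation. Record basal potassium, typically about 5 mM.
2. Prepare potassium sulfate at half each molarity. It delivers matching potassium without extra chloride.
3. Add salts immediately before parasites and read at about one hour. This limits prolonged salt exposure.
4. Subtract release from parasite-free wells at each dose, and omit doses that damage them, since salt injury distorts the curve. Define killing without added salt as 100%.
5. Fit killing = B + (100 − B)/(1 + (c/IC50)^h), with added cation c, lower plateau B, slope h and half-inhibitory concentration IC50. Report plateaus and confidence intervals so readers can judge completeness and precision.
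6. Calculate IC50(control)/IC50(KCl) for both controls. Values reliably above one support selectivity if the potassium salts have similar potency, even when everything protects at the top dose.
7. Place any single follow-up dose near the geometric mean of the KCl and strongest-control IC50s. Similarly shaped curves separate most there.
8. Silence host channels, or pretreat host cells with blockers and wash, because bath salts also reach the parasite. Verify that potassium falls before lysis. Use thallium flux to ask whether control salts inhibit channel activation, as their mechanism is unresolved.
9. Repeat for every cell type, because sodium and choline can swap rank. Evidence beyond immortalized cells and one parasite is lacking. Other triggers may require far more potassium, and the controls may do nothing there.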